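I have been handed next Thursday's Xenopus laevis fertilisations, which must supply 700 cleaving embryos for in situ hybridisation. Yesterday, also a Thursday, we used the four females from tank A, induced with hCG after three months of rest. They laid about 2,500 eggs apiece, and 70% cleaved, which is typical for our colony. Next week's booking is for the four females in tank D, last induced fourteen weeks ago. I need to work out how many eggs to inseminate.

Does the seven-day gap matter here? It would if I were inducing the same females again. I would then expect just as many eggs but, as a cautious allowance for a less certain drop in fertilisability, only about two-thirds of their earlier cleavage proportion. However, next week's frogs come from tank D and have had their full rest. Nobody is ovulating twice in a week, so our usual rate applies. I will inseminate 700 / 0.70 = 1,000 eggs, keep the clutches separate, and add my normal spare dishes in case one is poor.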